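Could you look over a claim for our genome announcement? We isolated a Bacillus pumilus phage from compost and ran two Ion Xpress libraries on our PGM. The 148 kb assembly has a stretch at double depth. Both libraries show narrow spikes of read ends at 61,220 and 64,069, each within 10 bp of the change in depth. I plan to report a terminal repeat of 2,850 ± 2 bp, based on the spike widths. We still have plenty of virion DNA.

Both of your libraries were made with Ion Xpress, so they can share the same error. If DNA at a genome tip is lost or underrepresented, the spike and the depth change move inward together. The result can be narrow and reproducible yet fall about 75 bp short, even when the opposite end is exact. Drop the ± 2 bp, because spike width cannot measure that displacement.

Here is how I would proceed.

1. Verify that reads bridge the two contig ends, as expected when repeats collapse into a circle.
2. Define the boundaries by dividing average coverage in the 100 bp after each base by that in the 100 bp before it. Look for a local maximum over 1.8, then a minimum under 1/1.8. Each needs one window above 1.8 times the genome mean.
3. Count read edges per base and check that 61,220 and 64,069 are the strongest peaks near those boundaries. These are your candidates.
4. Place a leftward primer near 61,420 and a rightward primer near 63,870. Anywhere 150–250 bp inside the candidate will do. Sanger-sequence the virion DNA itself, reading well beyond both predictions. A PCR product would only show you its own ends.
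5. In each trace, find where the signal falls by about half and an extra, untemplated A appears. The primer binds both repeat copies, and one runs out while the other continues. The base before that A is your terminus.
6. Recompute the repeat as right coordinate minus left coordinate plus one.

If you must submit first, write: "The termini lie at approximately 61,220 and 64,069, and either could be roughly 75 bp further out. The repeat is probably at least 2,850 bp long."

Please do not simply add 75 bp. The evidence for that figure is narrow and the cause is unknown, so your shortfall could be zero or larger. A close relative with verified ends could flag a problem, but your own traces will settle it.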